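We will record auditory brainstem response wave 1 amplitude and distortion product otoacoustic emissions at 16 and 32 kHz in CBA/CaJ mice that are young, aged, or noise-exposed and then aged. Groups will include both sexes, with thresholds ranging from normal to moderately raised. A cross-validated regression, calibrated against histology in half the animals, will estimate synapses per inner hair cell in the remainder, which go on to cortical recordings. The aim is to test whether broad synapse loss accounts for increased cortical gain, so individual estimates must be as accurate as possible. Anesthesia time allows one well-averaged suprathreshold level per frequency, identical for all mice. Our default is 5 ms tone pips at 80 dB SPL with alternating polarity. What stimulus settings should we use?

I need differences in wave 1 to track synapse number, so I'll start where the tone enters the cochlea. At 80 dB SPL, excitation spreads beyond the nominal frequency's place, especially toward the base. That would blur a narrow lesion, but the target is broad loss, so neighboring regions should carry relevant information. Still, recruiting more fibers only guarantees a bigger wave, and I need to know whether a bigger wave tracks the counts more closely. A loud pip might partly hide missing fibers by drawing on healthier regions. A softer one might expose the deficit, though it would also depend more on outer hair cells, which the emissions only partly correct for.

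I can't work out that balance at my desk. It has been observed experimentally that, for broad loss after aging or long-past noise, amplitude around 60 dB SPL usually gives better estimates than amplitude at 80, despite mixed thresholds. The gain is about half a synapse per hair cell, the support is limited, and the reason is unsettled. But these are the kinds of mice I have, and I want every bit of individual accuracy.

My remaining worry is that the worst ears may barely respond, so I'll try a few of them first and check that wave 1 repeats across separate averages. If more sweeps can't resolve it, I'll set 70 dB for all animals. Otherwise I'll record at 60 dB SPL at both frequencies, keeping the 5 ms pips and alternating polarity.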